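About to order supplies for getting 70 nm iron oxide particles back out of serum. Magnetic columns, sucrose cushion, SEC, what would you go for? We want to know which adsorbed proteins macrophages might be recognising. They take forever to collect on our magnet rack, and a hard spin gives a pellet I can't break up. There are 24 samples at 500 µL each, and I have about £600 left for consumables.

I'd buy magnetic columns, such as Miltenyi MS, whose high gradients catch particles your rack barely moves. Thirty should fit your budget if you borrow the matching magnet, but get a quote and pilot recovery first.

Pass each sample through twice, wash three times with 500 µL PBS, and elute off the magnet into low-binding tubes. Avoid BSA-containing running buffer. Run particle-free serum as a blank, since retained aggregates can masquerade as corona. Use serum that hasn't been heat-inactivated, because complement is a prime candidate for macrophage recognition.

If capture is poor, use a sucrose cushion for proteomics and extract the washed pellet directly in SDS. Self-packed Sepharose CL-4B is better for keeping particles dispersed for uptake experiments, but co-eluting vesicles and large lipoproteins will contaminate your protein list.

Sites exposed on washed particles may be screened by loosely bound proteins in serum, so check your top candidates by blocking their macrophage receptors and measuring uptake with serum present.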